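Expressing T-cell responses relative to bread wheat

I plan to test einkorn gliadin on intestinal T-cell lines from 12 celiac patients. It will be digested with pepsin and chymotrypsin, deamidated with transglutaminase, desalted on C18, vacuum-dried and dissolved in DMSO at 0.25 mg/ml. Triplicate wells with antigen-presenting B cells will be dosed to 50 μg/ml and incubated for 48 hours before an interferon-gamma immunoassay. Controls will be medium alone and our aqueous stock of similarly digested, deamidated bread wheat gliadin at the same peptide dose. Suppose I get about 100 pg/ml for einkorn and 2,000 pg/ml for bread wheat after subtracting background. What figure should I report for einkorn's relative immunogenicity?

The obvious figure is 100 divided by 2,000, or 5%. That assumes the cells were equally healthy in both sets of wells, so could anything in the einkorn preparation harm them? Desalting and drying should remove most reagents, but reaching 50 μg/ml from 0.25 mg/ml is only a fivefold dilution, leaving 20% DMSO. T cells generally tolerate about 0.5%, and 48 hours at 20% would kill most of them and the B cells. The aqueous wheat control escapes this entirely.

Repeat with an aqueous einkorn stock, or one of at least 10 mg/ml in DMSO, matching solvent across wells and checking viability. Solvent toxicity alone could explain this result, so report no figure from it.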